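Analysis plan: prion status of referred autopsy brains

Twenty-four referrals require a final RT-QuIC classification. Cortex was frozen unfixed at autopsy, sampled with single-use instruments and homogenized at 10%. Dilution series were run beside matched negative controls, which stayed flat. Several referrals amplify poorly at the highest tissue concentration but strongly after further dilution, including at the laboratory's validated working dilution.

We will classify these referrals by the established criteria and read the weak concentrated reactions as ordinary inhibition. Spurious signal becomes the main concern at high concentrations when brain has been paraffin-embedded, cut on a microtome and dewaxed. Such material loses much of its inhibition and can pick up prions from the blade. This cortex was frozen unfixed and sampled with disposable tools, so neither recutting nor a new dilution study is needed. Referrals meeting the usual threshold and replicate rule at the validated dilution will be reported as positive.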